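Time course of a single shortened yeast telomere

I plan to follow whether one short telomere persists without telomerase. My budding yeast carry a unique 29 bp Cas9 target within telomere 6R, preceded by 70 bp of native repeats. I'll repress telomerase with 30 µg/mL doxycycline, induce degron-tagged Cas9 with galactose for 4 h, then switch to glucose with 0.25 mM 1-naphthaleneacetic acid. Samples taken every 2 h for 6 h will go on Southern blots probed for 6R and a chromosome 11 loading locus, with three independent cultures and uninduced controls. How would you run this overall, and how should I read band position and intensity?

Cas9 leaves a nearly blunt end, which might seem a poor model of a telomere. However, 70 bp of repeats can bind roughly four Rap1 molecules, and normal end processing generates an overhang, as it does at blunt leading-strand ends after replication. Six hours allows about three or four divisions, each costing roughly 3 to 4 bp, so a modest processing difference would barely register on a Southern blot.

Run it as planned, adding doxycycline several hours before galactose and maintaining it throughout. Sample before induction and at the glucose switch, keep cultures in log phase, and choose a digest giving a small terminal 6R fragment.

Cutting should convert the diffuse uncut band into a sharper, shorter one. Normalise both to chromosome 11, and compare the cut band with its level at the switch. Falling signal would suggest degradation, rearrangement or overgrowth by uncut cells, while an upward smear would suggest elongation. A steady normalised signal, drifting down by roughly 10 to 15 bp at most, means the short telomere persists and is being replicated.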